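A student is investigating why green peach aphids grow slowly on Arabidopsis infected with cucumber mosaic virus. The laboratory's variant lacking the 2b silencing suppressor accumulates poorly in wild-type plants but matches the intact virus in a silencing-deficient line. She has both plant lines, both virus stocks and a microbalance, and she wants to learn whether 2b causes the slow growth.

1. Most people would first compare aphid weights on the silencing-deficient line. Why is that insufficient?

The host mutation can turn deterrence into toxicity. Both slow growth, so equal weights neither vindicate the line nor show that 2b is inactive.

2. What should she measure?

She should run mock, intact and deletion treatments in both genotypes, verifying titers. For at least 24 day-old nymphs each, she calculates (ln final weight − ln initial weight)/5 over five days. She then transfers them to healthy wild-type plants, judging recovery against the growth rate of transferred, genotype-matched mocks. Twelve-hour electrical penetration graphs from about 15 separate adults per treatment reveal phloem ingestion. Reduced ingestion with recovery indicates deterrence, while undiminished ingestion without recovery indicates toxicity. Anything else is ambiguous.

3. How does she then judge 2b?

She asks which treatment reproduces the mechanism of intact virus in wild-type plants. If the deletion virus does at restored titer, 2b is unnecessary as the trigger, although it may support accumulation. A different mechanism confined to intact virus in mutant plants is a latent 2b activity.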